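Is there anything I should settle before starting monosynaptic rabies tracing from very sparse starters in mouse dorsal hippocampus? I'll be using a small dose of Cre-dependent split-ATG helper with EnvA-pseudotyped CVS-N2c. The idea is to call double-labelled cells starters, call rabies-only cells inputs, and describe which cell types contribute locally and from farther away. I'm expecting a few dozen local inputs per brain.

First inject a few animals without Cre, matching your virus lots, doses and survival time. Rabies labels cells near the injection even in such animals, and with no clear helper tag they would meet your definition of an input. Expect up to about 20 per brain with roughly 50 nL of AAV2/1 helper at 3 × 10^10 infectious particles/ml. The number at other doses is still an open question.

Count local and distant cells separately, and call the highest local control count B. Local totals of B or fewer can't be told from background. To test a claim about one cell type, calculate (cells of that type − B) / (local total − B). This is a deliberately harsh check, unproven as a measure of actual connectivity.

The tracing still carries real signal, and medial entorhinal cortex needs no correction. Check other distant regions in your controls, and account for any background there.

If control counts are trivial beside yours, count normally. Otherwise, keep only those local conclusions that hold after subtracting B.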